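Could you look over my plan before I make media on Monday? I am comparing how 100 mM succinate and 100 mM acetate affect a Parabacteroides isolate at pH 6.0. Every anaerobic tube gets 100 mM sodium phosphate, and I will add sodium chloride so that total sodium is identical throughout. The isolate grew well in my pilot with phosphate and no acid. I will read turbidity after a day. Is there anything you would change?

Your pilot never put phosphate and acid together. A buffer tolerated alone can greatly deepen an acid's inhibition, or make a helpful acid look harmful, and one buffer level would hide that.

Run succinate, acetate and acid-free broth at 0, 10, 50 and 100 mM phosphate, with three independent cultures and blanks. Adjust each finished medium's pH, then measure it after sterilization and gas equilibration, and after growth.

Drop the sodium top-up, which might itself increase inhibition. It also fails to equalize ionic strength, I = ½Σcz², where c is each ion's molarity and z its charge. Your succinate adds about 0.25 M, acetate 0.10 M and phosphate 0.13 M. Make separate sodium chloride controls matching each acid's contribution.

Divide blank-corrected turbidities by the acid-free value at the same phosphate level, and fit turbidity against acid, phosphate and their interaction. Use the weakest buffer that limits drift to 0.2–0.3 units, checking that neighboring levels agree. Otherwise, report each level with its final pH. The evidence is limited, and ionic strength remains only a suspected cause.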